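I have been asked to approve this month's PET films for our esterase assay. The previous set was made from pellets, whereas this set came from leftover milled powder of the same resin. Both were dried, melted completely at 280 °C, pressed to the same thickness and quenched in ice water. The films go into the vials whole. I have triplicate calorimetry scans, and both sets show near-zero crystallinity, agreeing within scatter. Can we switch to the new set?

The mention of milling makes me pause. Grinding can convert mobile amorphous PET into a rigid amorphous form that enzymes digest less readily, while measured crystallinity stays put. If the powder itself were going into the vials, I would need to compare the height of its glass-transition heat-capacity step with that of the pellets, since only mobile material contributes to that step.

But this powder was fully melted afterward. Melting erases the chain constraints left by grinding, which is also why a second calorimeter heating cannot reveal them. The structure the enzyme will meet was set by pressing and quenching, and those steps were identical for both sets. Nothing has been ground since. I therefore have no milling effect to look for, and our ordinary crystallinity comparison answers the relevant question of whether the quench worked.

I will record the first-heating values as usual, subtracting the magnitude of the cold-crystallization enthalpy from the melting enthalpy and dividing by 140 J/g. Since they agree, I am approving the new films for use with our normal assay controls.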